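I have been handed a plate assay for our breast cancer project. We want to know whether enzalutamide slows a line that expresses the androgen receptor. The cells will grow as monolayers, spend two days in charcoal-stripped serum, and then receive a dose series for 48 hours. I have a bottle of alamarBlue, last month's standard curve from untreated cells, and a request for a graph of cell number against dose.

What will that fluorescence mean? It is cell number multiplied by how much dye each cell reduces, so I need the drug to leave the second factor alone. In androgen-deprived prostate cancer monolayers, enzalutamide and abiraterone acetate can push the signal up with dose while DNA and ATP hold steady or slip. If that happens here, I could report an inhibitor as a growth stimulant. The evidence comes from one laboratory, and from one prostate line for enzalutamide, so I need a pilot to learn whether my cells do this, and how strongly.

My most important decision is to base the graph on DNA content or direct counts. Then I can check the dye against it.

1. I will titrate seeding density and incubation time to find the linear range, starting with 3% reagent for two hours.
2. I will run vehicle in both complete and stripped serum. Stripping alone can lower all the readouts, so the stripped-serum vehicle is my reference for the drug.
3. I will add wells with drug and dye but no cells. These detect direct chemical reduction. Neither they nor last month's curve can reveal a change inside treated cells.
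4. I will measure fluorescence, DNA and ATP in matched wells at every dose, and look at morphology.
5. I will subtract blanks, divide each readout by its vehicle value, and calculate R = relative fluorescence / relative DNA. The dye overstates DNA-estimated cell number by 100 × (R − 1) percent.
6. I will repeat the experiment independently. If R stays above one, I will report increased reducing activity per unit DNA, leaving the mechanism open. I will claim growth only if DNA or counts rise, and death only after a dedicated assay.

If R stays near one, alamarBlue can serve for this drug in these monolayers. Another drug or culture format will need its own check.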